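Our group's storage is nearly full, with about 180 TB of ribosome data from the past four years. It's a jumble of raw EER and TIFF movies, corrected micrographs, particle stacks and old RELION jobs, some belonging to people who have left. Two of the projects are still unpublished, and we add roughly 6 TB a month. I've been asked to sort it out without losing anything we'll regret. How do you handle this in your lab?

I'd keep the raw movies and whatever is needed to reproduce each result, and delete the intermediates. First, make an inventory with ncdu or du, giving each dataset an owner, project and publication status. Leave the two unpublished projects untouched until they have a verified second copy.

For finished projects, keep movies, gain references, acquisition metadata, final particle STAR files, half maps, masks, models and RELION's job records. Final polished stacks are often worth keeping too. Corrected micrographs, other stacks and intermediate iterations can go. RELION's gentle clean is a good first pass, but check for symlinks from active projects before removing directories.

Compress any MRC movies losslessly with relion_convert_to_tiff. EER and compressed TIFF will shrink little, so move those to institutional tape, ideally as two copies. Cold cloud storage also works, if you budget for retrieval fees. Deposit published datasets in EMPIAR, which is free. Verify checksums and test a restore before deleting local movies.

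For former members' data, contact them, have your PI approve the deletion list, and quarantine it for a month.

You're adding about 72 TB a year, so budget for that and make archiving routine: copy movies on arrival, include a README with pixel size, dose and gain orientation, and clear intermediates within three months of publication.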